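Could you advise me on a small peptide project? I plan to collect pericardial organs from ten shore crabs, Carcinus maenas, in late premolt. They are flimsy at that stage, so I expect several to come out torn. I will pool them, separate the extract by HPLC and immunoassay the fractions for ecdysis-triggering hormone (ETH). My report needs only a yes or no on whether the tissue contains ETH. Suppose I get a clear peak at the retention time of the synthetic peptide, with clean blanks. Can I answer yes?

Yes, that result would support the presence of ETH, and you can include the torn organs.

Tearing matters when a conclusion rests on how much ETH an organ holds. In this crab, most ETH boutons sit on the bars beside the branchiocardiac veins, whereas bursicon is widespread. Incomplete organs can give far less ETH, probably because those bars get left behind. Anyone claiming that the store shrinks at ecdysis therefore needs verifiably whole organs at both stages, however steady bursicon looks.

Your report asks only whether the peptide is there. Leaving tissue in the crab can weaken a signal, but it cannot create a peak that elutes with synthetic ETH. That holds whatever the reason for the low yields, so you need no recovery control for a positive answer.

Pool and extract the organs as planned. Run a blank before the extract, and run the synthetic standard afterward under the same conditions to avoid carryover. If the immunoreactive peak matches the standard and the blank is clean, report that ETH is present.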